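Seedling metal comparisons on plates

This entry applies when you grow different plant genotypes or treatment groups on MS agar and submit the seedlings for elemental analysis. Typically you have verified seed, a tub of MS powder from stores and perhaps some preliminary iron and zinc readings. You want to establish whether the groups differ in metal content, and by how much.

The tub of powder is the detail to question, because it may hold citrate that standard MS does not. One product supplies 50 µM. Citrate binds metals, can reduce seedling iron and can make genotypes differ in zinc, even on a shared plate.

1. Prepare the baseline from individual salts so that you know every chelator present. Quantities are final mg/L.
   - Weigh NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and CaCl₂·2H₂O 440, dissolving the last separately to prevent precipitation.
   - Dispense H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025 from 1000× stocks.
   - Take FeSO₄·7H₂O 27.8 with Na₂EDTA·2H₂O 37.3 from a 100× stock kept in darkness.

2. Obtain full ingredient lists for additives and any premix, because elemental analysis will not detect citrate.

3. Portion each batch and add 100 mM citrate at 0, 0.5 and 1 mL/L for 0, 50 and 100 µM. Omitting citrate altogether could mask a true defect.

4. Adjust all portions to pH 5.7 with KOH, since pH affects metal availability. Add agar and autoclave.

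5. Sow every group on every medium. Include any premix you must use or whose published results you are comparing against, since products may differ.

6. Harvest at least three replicates of roughly 200 seedlings on day 10, plus a later set where practical. Keep ages identical, as age alone can change the difference.

7. Compute each metal's mutant-to-control ratio per medium and test the genotype-by-citrate interaction. Constant ratios suggest little influence. If a premix disagrees with the baseline, match its citrate level to see whether that explains it.

8. Record medium source and citrate concentration so others can repeat the work, and label citrate-dependent phenotypes conditional.

The supporting evidence is slim and covers iron and zinc on plates. Check other metals or soil growth directly.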